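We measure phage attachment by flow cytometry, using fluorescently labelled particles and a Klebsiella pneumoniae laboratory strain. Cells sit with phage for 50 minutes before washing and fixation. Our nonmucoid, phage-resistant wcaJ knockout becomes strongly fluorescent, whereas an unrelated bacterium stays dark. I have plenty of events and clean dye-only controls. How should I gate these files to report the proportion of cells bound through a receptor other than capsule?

Fifty minutes is long enough for slow attachment to make a knockout bright, and no gate can reveal what the phage is holding. A nonmucoid wcaJ mutant may still carry long polysaccharide chains and capture most of the phage. A different capsule knockout could look identical on agar and remain nearly dark.

Repeat the experiment with the parent and two or more distinct capsule mutants, keeping cell density and phage dose constant. Fix aliquots at 10 and 60 minutes, sampling the parent only before lysis. Compare median fluorescence after subtracting each strain's phage-free background.

From those same cultures, prepare hot phenol and water extracts of about 10⁹ CFU, cleared of protein, nucleic acid and lipopolysaccharide. Examine their size distributions on alcian blue-stained 12% SDS-PAGE.

Brightening confined to strains with slowly migrating material points towards leftover polysaccharide, whose identity you can test with a capsule-specific depolymerase. Bright cells lacking that material justify pursuing another receptor.

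Reports of such leftovers are inconsistent, so check your strains this way before labelling any gate capsule-independent.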